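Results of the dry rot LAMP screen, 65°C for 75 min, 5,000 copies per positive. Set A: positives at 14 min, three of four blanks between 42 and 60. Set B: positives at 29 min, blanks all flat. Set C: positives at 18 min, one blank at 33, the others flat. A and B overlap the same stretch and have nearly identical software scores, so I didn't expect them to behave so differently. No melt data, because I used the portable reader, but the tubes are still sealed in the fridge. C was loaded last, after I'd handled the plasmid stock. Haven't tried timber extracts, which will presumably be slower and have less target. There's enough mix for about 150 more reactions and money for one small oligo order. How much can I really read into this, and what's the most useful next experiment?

A is fastest and B looks cleanest, but four blanks each can't establish false positive rates. A's late blanks suggest primer background, while C's could be plasmid contamination. Similar scores mean little, since small shifts change primer interactions.

First, melt the sealed tubes on a borrowed qPCR machine. Blanks matching their positives suggest contamination, and different peaks suggest primer artefacts.

Then spend about 60 reactions, giving each set eight blanks plus triplicates of 500 copies, 50 copies, clean timber extract and extract spiked with 500 copies. Use fresh aliquots and cap the blanks before handling plasmid.

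Choose the widest gap between the slowest weak positive and earliest negative. My bet is C. Hold the oligo order until then. If none is good enough, order four FIP/BIP pairs for A, trimming both F1c and B1c from their 5′ ends to about 17, 15, 14 and 12 nt. Shorter stems often run cleaner or faster, but the optimum varies, so test all four with blanks and weak positives. New loop primers for B are the alternative.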